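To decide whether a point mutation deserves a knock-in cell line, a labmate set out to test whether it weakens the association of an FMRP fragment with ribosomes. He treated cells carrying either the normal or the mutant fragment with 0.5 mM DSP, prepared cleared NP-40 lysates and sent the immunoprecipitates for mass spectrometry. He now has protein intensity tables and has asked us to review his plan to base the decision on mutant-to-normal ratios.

A quick ratio could mistake a difference in solubility for a difference in ribosome binding. At 0.5 mM DSP, most of the normal fragment may have been discarded with the pellet, probably in crosslinked networks, and the mutant need not partition equally. Normalizing to recovered bait cannot restore the missing complexes.

Before committing to a cell line, he should repeat the preparation near 10 µM DSP for 30 minutes at room temperature. The likely soluble range, 1–10 µM, is around two orders of magnitude below standard practice, beyond the reach of two or three halvings.

That range has little evidence behind it and may differ for a mutant. He should therefore titrate both fragments over 0.5–100 µM, include a zero, and blot equal cell equivalents of reduced pellet and supernatant for bait and endogenous FMRP. The right shared dose is the highest before any pellet-to-soluble ratio clearly rises. After checking crosslinking on a non-reducing gel, he can compare at least three replicates per fragment, with identically treated bait-free controls.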